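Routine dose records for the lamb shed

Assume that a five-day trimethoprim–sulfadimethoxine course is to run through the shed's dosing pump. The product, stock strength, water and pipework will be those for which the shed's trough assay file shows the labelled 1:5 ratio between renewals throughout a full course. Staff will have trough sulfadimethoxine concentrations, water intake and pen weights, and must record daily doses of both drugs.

1. Cite the assay file in the treatment record. Pumping concentrated stock can deliver sulfadimethoxine near target while losing most of the trimethoprim, so an unverified system needs both assayed. This exact arrangement preserves the ratio, and one assay therefore serves.

2. Prepare and renew the stock as usual, since the file applies to those conditions.

3. Measure sulfadimethoxine in several troughs before renewal and at 1, 4, 8 and 12 hours. Concentrations can move even when the ratio holds.

4. Divide each result by five to obtain trimethoprim. Mark these values as calculated, so that readers know their source.

5. Multiply each concentration by the water drunk over the matching period, total the day's amounts and divide by pen weight. This gives average intake in mg/kg/day. It does not describe blood exposure, which is minimal for oral trimethoprim after weaning.

6. Return to assaying both drugs if the product, stock strength, water or pipework changes, because the file would no longer apply. For this course, use the labelled ratio.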